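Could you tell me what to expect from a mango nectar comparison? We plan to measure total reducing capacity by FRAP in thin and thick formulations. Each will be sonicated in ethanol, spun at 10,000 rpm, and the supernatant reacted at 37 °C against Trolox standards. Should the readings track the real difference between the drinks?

I would look at the point where you set part of the sample aside while still meaning to describe all of it. A separation selects by physical properties, and when the substance of interest is linked to those properties, the portion you keep misrepresents the original. Protein chemists meet this when they purify with a shape-sensitive antibody. The captured molecules can carry more sugars than the population as a whole, possibly because those lacking sugars fold badly and escape capture.

Your spin selects whatever stays in solution. If the pellet holds reductants, both nectars will read low, and the thick one may lose more, hiding any advantage it has. I can only suspect this for mango. In sea buckthorn juice, filtering beforehand lowers FRAP by about a tenth to a third despite sonication, probably because compounds on particles never get to react.

The timing of clarification can matter more than the equipment, so split an extract of each nectar. Handle half as planned. Resuspend the other half, react it cloudy, pass it through 0.22 μm nylon and read at once. Keep reaction times equal and process standards and blanks to match. If the spun halves read appreciably lower, filter after the reaction throughout.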